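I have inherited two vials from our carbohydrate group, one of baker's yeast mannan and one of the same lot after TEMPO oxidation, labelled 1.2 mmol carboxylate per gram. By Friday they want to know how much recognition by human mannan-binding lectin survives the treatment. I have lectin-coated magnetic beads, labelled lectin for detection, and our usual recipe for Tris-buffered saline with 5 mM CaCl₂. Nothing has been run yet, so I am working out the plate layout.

First, I need to titrate both polymers at 5, 30 and 100 mM calcium, holding each level through capture, washing and detection. Our usual buffer alone could make the oxidized sample look worse than it is. At 30 mM and above, its signal can partly recover while native mannan's stays put.

It is tempting to call 5 mM plenty, since 100 ng/mL supplies just 0.12 µM carboxylate. But that only excludes bulk depletion. Local calcium association, screening or a conformational change could still matter.

With blanks and an excess-EDTA control at each level, I will calculate R, the oxidized concentration divided by the native concentration giving equal, unsaturated, blank-corrected signal. My main comparison belongs at the lowest calcium level where R plateaus, so I may need extra levels. Only that remaining gap is a loss calcium cannot reverse.

The evidence is narrow and the mechanism unsettled, so I will also check whether 5 mM calcium plus 75 mM extra NaCl mimics 30 mM calcium. Friday's report gets the whole series.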